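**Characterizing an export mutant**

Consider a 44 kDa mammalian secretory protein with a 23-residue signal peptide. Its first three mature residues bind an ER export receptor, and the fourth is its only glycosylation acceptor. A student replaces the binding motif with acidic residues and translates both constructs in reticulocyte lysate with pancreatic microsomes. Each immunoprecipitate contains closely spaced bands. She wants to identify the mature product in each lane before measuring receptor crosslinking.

Most people would first call the slowest band glycosylated, expecting more of it once the receptor no longer crowds the sequon. Yet this signal peptide adds about 2.5 kDa (23 × 0.11), so precursor can pass for glycoprotein. The expectation may also be backward. Wild type can receive a glycan despite engaging its receptor during translation, whereas acidic residues before an intact sequon can prevent glycosylation and spare cleavage.

Begin by identifying the bands protected from proteinase K. On an extended gel run, compare them with three constructs whose acceptor is changed to glutamine: otherwise normal, acidic and cleavage-blocked. An acidic mutant level with the first two, and 2–3 kDa beneath wild type, is cleaved and lacks its glycan. Confirm that Endo H moves wild type alone.

This behavior has little direct evidence behind it and is not seen consistently across laboratories or acidic mutants, so the student must establish it herself. If she does, she should compare crosslinking between the cleavable glutamine constructs, after verifying that the one with an intact motif binds and is secreted.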